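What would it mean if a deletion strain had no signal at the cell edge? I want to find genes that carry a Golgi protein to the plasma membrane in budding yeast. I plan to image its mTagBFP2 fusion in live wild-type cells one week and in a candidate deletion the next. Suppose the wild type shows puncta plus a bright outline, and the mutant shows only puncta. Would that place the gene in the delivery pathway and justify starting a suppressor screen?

No, because you could get that pair of images even if the gene did nothing. In live budding yeast, many mTagBFP2 fusions to internal organelle proteins can show a plasma membrane ring in one experiment and look normal in the next. Your mutant might simply have been imaged on a day without it. The tag is probably responsible, although blue background from the wall, medium or mounting is also possible.

Establish that there is a delivery step before looking for its genes. In a session when the outline is visible, image the untagged parent with identical medium, handling, mounting and blue-channel settings. If it has the outline too, you are seeing background. A clean parent still leaves a tag artifact open.

Next, swap mTagBFP2 for GFP without changing the promoter, linker, terminus or copy number. Image both fusions in wild type and mutant together on several separate days, scoring the fraction of ringed cells each day.

Report a blue-fusion-only ring as a probable tag artifact. Start the screen only if the GFP fusion reaches the surface in wild type and reproducibly does so less in the mutant.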